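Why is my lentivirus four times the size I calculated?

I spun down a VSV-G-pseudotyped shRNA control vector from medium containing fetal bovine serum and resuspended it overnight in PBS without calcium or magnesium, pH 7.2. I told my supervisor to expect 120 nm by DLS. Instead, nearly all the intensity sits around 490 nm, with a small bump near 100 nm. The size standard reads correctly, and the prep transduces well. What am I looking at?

Best answer: You are probably seeing virions stuck to one another. Your prediction assumes that they stay separate, but this vector can form 400-500 nm clusters when it has little serum protein around it. Negative charge does not prevent this, and the clusters can still transduce.

Try reversing it. Make several dilutions and add increasing serum, up to 10%, below pH 7.4. Include leftover serum in your accounting, because the serum-to-virus ratio controls dispersal. Read these against diluent and an identically processed mock, with attenuation and position fixed, and compare the correlation curves. Track R, the large peak's intensity over the free-virus peak's intensity. It should drop steeply.

Serum's scattering lowers R too, so check that a treated aliquot keeps its signal through a 0.2 µm filter. Untreated vector should lose the big peak, which is why you should not filter samples for routine sizing. Finally, see whether anti-VSV-G antibody and magnetic beads pull that peak out.

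The size range comes from a single lab, so trust these checks over an exact match.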